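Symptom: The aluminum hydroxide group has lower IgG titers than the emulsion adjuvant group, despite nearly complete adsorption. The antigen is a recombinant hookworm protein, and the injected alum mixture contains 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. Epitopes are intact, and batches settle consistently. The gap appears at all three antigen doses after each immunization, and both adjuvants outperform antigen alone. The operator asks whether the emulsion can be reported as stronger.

Assessment: A well-adsorbed alum control can be misleadingly weak when it is made with very little salt, as in dilute Tris and sugar alone. That does not apply here. The injected mixture contains 140 mM NaCl, which puts its ionic strength a little above 140 mM and close to physiological. The alum also improves on antigen alone, so it is a working benchmark.

Action: Accept the comparison and analyze it normally. There is no reason to reformulate or to use more animals.

1. Log-transform the titers, and calculate geometric means with confidence intervals for each group.
2. Estimate the ratio of emulsion to alum titers at each dose and bleed. Account for repeated sampling of the same animals and for multiple comparisons.
3. Present the antigen-only results alongside both adjuvants.
4. State the final buffer, aluminum dose, adsorbed fraction and schedule in the methods.

If the intervals support the difference, report that the emulsion raised more IgG for this antigen and schedule. A claim about better protection would need functional evidence as well.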